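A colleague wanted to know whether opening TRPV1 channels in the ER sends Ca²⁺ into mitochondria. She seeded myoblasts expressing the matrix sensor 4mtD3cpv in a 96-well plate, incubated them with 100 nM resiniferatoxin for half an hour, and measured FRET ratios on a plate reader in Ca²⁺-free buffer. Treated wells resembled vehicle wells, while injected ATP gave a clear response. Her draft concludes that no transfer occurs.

That conclusion is premature. ATP releases Ca²⁺ in a burst, whereas a slow TRPV1 leak may raise matrix Ca²⁺ too little for 4mtD3cpv to register. She should repeat the plate with the more sensitive mito-R-GECO1, reading each well before injection and for several minutes afterward, then comparing fractional brightening with vehicle. She should also titrate resiniferatoxin up to 10 µM and drop the incubation, since an early rise can become a fall by 30 minutes. Evidence for these conditions is narrow, so she should verify release with an ER sensor.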